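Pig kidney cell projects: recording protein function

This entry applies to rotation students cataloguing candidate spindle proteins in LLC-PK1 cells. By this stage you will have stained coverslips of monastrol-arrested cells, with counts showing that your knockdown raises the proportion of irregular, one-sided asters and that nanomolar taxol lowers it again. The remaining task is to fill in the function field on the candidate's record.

The usual first move is to write "limits growth". Follow these steps instead.

1. Record only a link to microtubule dynamics, because knocking down either a promoter or an inhibitor may give your counts.
2. Measure spindle recovery after cold treatment, because a delay suggests that the protein assists assembly.
3. Assay polymerisation and cold protection with purified protein, because these reveal its direct activity.
4. Complete the field once steps 2 and 3 agree.
5. Note whether the asters pointed the same way, because this precaution has sparse support and results differ among laboratories.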